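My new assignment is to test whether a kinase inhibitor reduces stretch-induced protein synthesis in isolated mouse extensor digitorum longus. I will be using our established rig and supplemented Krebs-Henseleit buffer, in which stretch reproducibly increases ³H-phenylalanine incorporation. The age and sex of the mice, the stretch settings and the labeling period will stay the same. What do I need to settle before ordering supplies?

I would question the bath if its only support were a phosphorylation blot. In this muscle, supplemented buffer can give mTOR activation after stretch with no measurable increase in synthesis, and high-glucose DMEM is then the medium to use. Our buffer, however, already delivers a repeatable rise in incorporation under the conditions I will be using, so the endpoint itself has validated it. I will order the usual ingredients, set up stretched and rested muscles with inhibitor or vehicle, and compare the increases in labeling.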